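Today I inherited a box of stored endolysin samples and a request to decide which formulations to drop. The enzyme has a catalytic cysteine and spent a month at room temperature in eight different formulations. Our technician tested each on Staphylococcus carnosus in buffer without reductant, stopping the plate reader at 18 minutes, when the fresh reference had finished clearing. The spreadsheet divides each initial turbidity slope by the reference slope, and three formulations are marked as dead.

What catches my eye is that the fresh reference decided when the reader stopped. It is probably the fastest sample on the plate. An aged sample with less working enzyme could sit still for an hour or more and then lyse the cells briskly, yet its initial slope would be near zero. I cannot call anything dead yet.

My main change is to book the reader for three hours at minimum, with room to continue until the stragglers plateau. Support for that figure is slim, and some endolysins hardly lag, so I can trim future runs once I have watched the worst sample finish.

For the plate, I want equal protein concentrations, because dose shifts the lag, and cells at about OD 0.6. Every formulation needs a matching control without enzyme. I will duplicate the layout with 10 mM dithiothreitol in the reaction. Recovery there would not establish oxidation during storage, since this reagent can affect the lag even with pre-reduced enzyme. Readings will come once a minute, more often early if the reference needs it, with a short shake every five minutes.

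Next I will correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], taking A1 as the starting plateau, A2 as the final one, t0 as the halfway time, and τ as the width. The spreadsheet gets two columns, one for lag, t0 − 2τ, and one for peak rate, (A1 − A2)/(4τ), with fresh enzyme listed for comparison. Immediate declines get a directly measured steepest slope and an unresolved lag. I will not trust fits to unfinished curves, and flat ones get "no lysis" with the time and dose.

Before discarding anything, I will check that differences in final turbidity also appear in the uncorrected data. Colony counts at roughly one and three hours, each against a control of the same age, will tell me whether killing is postponed or gone.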